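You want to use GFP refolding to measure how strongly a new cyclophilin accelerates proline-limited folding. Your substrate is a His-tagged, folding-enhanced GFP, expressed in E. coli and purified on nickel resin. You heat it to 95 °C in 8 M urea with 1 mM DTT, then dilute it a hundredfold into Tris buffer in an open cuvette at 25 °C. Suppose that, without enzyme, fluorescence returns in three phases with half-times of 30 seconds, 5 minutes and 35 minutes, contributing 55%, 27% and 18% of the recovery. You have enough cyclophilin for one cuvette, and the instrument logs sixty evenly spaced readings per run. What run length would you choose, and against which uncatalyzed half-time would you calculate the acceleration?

With sixty readings, run length fixes your time resolution. Following the slowest phase for three hours would give one point every three minutes, so we should decide whether that phase deserves the only cuvette.

Fluorescence requires both a folded barrel and a chemically finished chromophore. Anything that completes the chromophore during the run will therefore look like folding. Its oxidation typically takes tens of minutes, and an open cuvette supplies oxygen. Any molecules left immature, or chemically altered by the hot treatment, could thus brighten slowly without a proline being responsible. Slow escape from misfolded states could do the same. Mild DTT alone is unlikely to reduce much chromophore, so I cannot assign the 35 minute phase firmly, but it is a doubtful reference.

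Proline isomerization at 25 °C generally takes tens of seconds to several minutes. The 5 minute phase fits well, particularly since native GFP needs a cis proline that will become mostly trans during heating. The 30 second phase probably includes barrel folding in molecules with less isomerization to do, and manual mixing will obscure some of it.

The remaining urea is only 80 mM and the DTT 10 µM, so neither should trouble the cyclophilin. Sixty brief exposures should cause little bleaching, and the His tag is unlikely to create a phase of its own.

A 15 minute run gives a reading every 15 seconds. That covers three half-times of the middle phase if the enzyme does nothing, and gives four readings per half-time at fivefold acceleration. The slowest phase adds only about 5% of the total recovery, as a nearly straight drift. Near tenfold acceleration, the middle phase would merge with the fast one, leaving you a lower bound.

I would run for 15 minutes and divide 5 minutes by the fitted half-time of the middle phase, holding the slow component at its uncatalyzed values. I am fairly confident of that reference, though less sure what causes the slowest phase.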